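A poor harvest from rinsed producer cells looks like a failure to switch production on. Yet the rinse, meant to remove a repressing drug, may itself be responsible. It probably loosens the weakly anchored cells, and yields tend to become lower and more variable.

Droplets of ionic liquid on a thin carbon coating can mislead too. At larger doses the liquid pushes the coating aside, and the droplets rest on the support underneath. Both measurements assume that a layer has outlasted its wetting.

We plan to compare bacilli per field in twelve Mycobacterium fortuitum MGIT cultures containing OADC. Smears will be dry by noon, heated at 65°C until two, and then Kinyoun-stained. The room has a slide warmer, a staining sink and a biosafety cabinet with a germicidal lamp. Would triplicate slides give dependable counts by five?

Here again, liquid reaches a fragile layer before measurement and can strip it.

| Layer | Disturbance | Misreading |
|---|---|---|
| Producer cells | Rinse | Poor induction |
| Carbon | Ionic liquid | Support taken for carbon |
| Smear | Stain and washes | Few or no bacilli |

Triplicates would all undercount, so averaging won't help. Nor can we omit or reduce the liquid, as in the other cases.

The timetable needs another step. Albumin and heat alone let much of a broth smear escape, while UV-C after heating makes the medium's albumin an effective adhesive. At two, lay the slides uncovered, smear side up, under the lamp in the closed cabinet for at least 4 hours, and stain after six or next morning. To stain that afternoon, borrow a crosslinker and give 10 minutes at about 3.5 mW/cm².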